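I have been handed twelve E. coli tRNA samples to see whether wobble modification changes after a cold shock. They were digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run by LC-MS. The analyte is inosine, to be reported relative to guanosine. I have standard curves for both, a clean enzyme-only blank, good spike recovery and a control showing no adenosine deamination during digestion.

This enzyme mixture makes me pause, because it can release part of mnm5s2U and its seleno and geranyl relatives as an unidentified product 154 Da heavier. For those targets, counting only the free nucleoside can give a low answer despite good spike recovery. But that product has been seen only for sulfur- or selenium-containing uridines with a C5 side chain. I am measuring inosine and guanosine, which fall outside that group. I will integrate the two free nucleoside peaks, convert each with its own curve, and report the ratio as usual.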